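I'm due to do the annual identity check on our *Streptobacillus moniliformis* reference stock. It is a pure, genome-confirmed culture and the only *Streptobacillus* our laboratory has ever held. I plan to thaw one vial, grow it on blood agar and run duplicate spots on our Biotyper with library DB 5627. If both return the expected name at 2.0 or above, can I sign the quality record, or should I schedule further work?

Yes, you can sign on that result.

A high score needs more support when the isolate is unknown and *S. moniliformis* is the library's sole entry for the genus. A sister species can then score just as a true member would, and can also amplify in supposedly specific PCRs. Findings vary among laboratories, so anyone naming unknowns should test their own setup by sequencing several high scorers with a confirmed control.

Your culture, however, is pure, its genome has already established its species, and you hold no relative that could have been swapped with it. There is no sister species here to misname. True *S. moniliformis* cultures are identified correctly by this library, so another round of sequencing would add nothing this check requires.

Calibrate as usual, inspect the plate for purity and run your two spots. Record the vial number, library version and scores. If a spot scores poorly, repeat the preparation from fresh growth. When both give *S. moniliformis* at 2.0 or above, sign the record and keep the stock in service.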